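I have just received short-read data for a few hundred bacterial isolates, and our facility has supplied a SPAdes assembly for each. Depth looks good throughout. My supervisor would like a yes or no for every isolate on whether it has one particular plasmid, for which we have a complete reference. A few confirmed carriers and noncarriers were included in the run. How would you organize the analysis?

Most people would search the contigs and score every miss as a no, but SPAdes can leave out a whole plasmid that is well represented in the reads. Opening the final graph is no safeguard, as it is a product of the same cleanup. Good depth does not protect you either.

Use the contig search to collect your positives, and then put your effort into the reads behind every miss.

1. Map them, after trimming, to your reference combined with that isolate's contigs, so that shared regions register as ambiguous.
2. Work out what fraction of the plasmid is covered, and divide its median depth by the chromosome's. Let your carriers and noncarriers define the thresholds, since none are established.
3. Score yes for nearly full coverage at carrier-like depth. Transposon matches alone are insufficient.
4. Try recovering the sequence with plasmidSPAdes, remembering that failure there does not prove absence.
5. Run PCR on the original extract for faint or patchy signals.

Tell your supervisor that "no" means adequately deep reads showed no plasmid-specific coverage. Loss before sequencing remains possible.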